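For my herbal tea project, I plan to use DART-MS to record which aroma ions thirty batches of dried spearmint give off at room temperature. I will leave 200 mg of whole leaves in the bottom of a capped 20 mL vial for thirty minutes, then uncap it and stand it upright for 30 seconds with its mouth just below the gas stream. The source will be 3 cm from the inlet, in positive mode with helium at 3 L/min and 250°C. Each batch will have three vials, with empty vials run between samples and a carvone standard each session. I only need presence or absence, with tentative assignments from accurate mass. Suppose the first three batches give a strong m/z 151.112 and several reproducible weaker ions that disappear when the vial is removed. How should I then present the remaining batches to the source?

A strong ion at m/z 151.112 is what protonated carvone should give, and carvone is the main volatile you expect from spearmint. With weaker ions repeating alongside it, you would have good evidence that enough vapour gets out of an upright vial and into the stream. That would have been my main doubt about the arrangement.

Could those ions come from somewhere other than the leaves? DART readily ionises compounds in room air, and putting glass near the stream can change the background, so disappearance on removing the vial isn't quite proof. But your empty vials disturb the flow in the same way, and they would also reveal cap contaminants or carvone lingering from the standard. Ions that appear with leaves and not with those blanks very probably come from the mint.

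The 250°C setting might seem to undermine your claim about room temperature. However, the headspace builds up for thirty minutes before it meets any heat, the leaves lie several centimetres below the mouth, and the helium passes across the top for only thirty seconds. I would expect little warming of the leaves. Holding them in the stream, or tilting the vial so that gas blows inside, would probably give more peaks, but it would do so by driving off compounds with heat, which answers a different question.

There are limits to what the peaks mean. Thymol and carvacrol share carvone's formula, and some weaker ions may be fragments, adducts or oxidation products formed in the source. Moving the vial would not resolve that, and you are already treating the assignments as tentative. Abundant carvone could also take charge from trace compounds, so absence means not detected under these conditions. Still, seeing several weaker ions consistently tells you it isn't swamping everything. The puff of vapour will vary a little with uncapping, which matters much more for quantitation than for presence or absence in three vials.

I am fairly confident that the method is doing what you need. Present the remaining twenty-seven batches exactly as you did the first three, upright with the mouth just below the stream, using the same timings, blanks and standard.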